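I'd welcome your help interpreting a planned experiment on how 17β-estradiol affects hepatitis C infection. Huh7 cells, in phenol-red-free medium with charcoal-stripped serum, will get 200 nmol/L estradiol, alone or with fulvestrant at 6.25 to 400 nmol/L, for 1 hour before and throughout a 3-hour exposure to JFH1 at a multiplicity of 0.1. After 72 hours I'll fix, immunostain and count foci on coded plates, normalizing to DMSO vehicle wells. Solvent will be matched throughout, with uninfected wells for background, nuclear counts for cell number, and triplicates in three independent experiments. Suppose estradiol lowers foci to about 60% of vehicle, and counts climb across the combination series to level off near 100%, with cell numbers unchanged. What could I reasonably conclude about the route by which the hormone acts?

Let's start with where fulvestrant reversal earned its meaning, in breast and uterine cells rich in classical estrogen receptors. The method assumes that the cells have a functional receptor, that background estrogen is low, and that the antagonist does little to the readout by itself. Stripped serum and phenol-red-free medium take care of the background.

Huh7 cells are less well supplied with receptor, and expression varies among stocks. Could 200 nmol/L estradiol be acting elsewhere? A nonspecific membrane effect would usually need much more steroid, and comparable concentrations of fulvestrant should not undo it. The membrane receptor GPER is another candidate, but fulvestrant generally acts as an agonist there, so we would expect mimicry rather than reversal. Low receptor abundance is therefore a weak objection to the rescue we are supposing.

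Next, we have no fulvestrant-only wells, and hepatitis C depends on lipid handling that a steroid-like compound might alter. Could it independently boost infection? It would need to raise counts about 1.7-fold and happen to saturate just where it cancels estradiol's effect. An independent boost has no reason to stop at the vehicle level, whereas antagonism predicts exactly that. This makes it unlikely, although adding fulvestrant alone at the top dose would check it cheaply. Unchanged nuclear counts also exclude a simple cell-number explanation.

We can reasonably conclude that estradiol reduces infection through a fulvestrant-sensitive route, most likely a classical estrogen receptor in the host cell, rather than by directly damaging virions. We cannot distinguish ERα from ERβ, or transcriptional from rapid signalling, since four hours allows either. The exposure window suggests an early step, but does not prove an effect on entry, because retained hormone and cellular changes can outlast the wash. Receptor knockdown would be the next step to identify the subtype.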